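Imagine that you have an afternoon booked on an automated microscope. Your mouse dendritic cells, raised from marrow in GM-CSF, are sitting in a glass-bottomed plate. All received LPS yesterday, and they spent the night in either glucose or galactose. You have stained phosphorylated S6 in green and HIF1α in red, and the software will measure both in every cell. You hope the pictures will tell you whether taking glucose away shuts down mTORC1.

What should you expect in galactose? The red signal goes, but the green stays. It is tempting to say that mTORC1 ignores glucose, so think about where the ATP comes from. These cells ordinarily block their own mitochondria with nitric oxide. Give them galactose and that production stops, allowing respiration to cover their needs. AMPK, the sensor that would restrain mTORC1, has no shortage to detect. HIF1α vanishes anyway, through a separate glucose requirement that remains unexplained.

So you need wells where glucose goes down and no other sugar goes in. Give LPS for eight hours in ordinary medium, wash, and set up 10, 2, 0.5 and 0 mM glucose with dialysed serum. Fix roughly twenty hours afterwards. Now you should see living cells dim towards the green level of a 20 nM rapamycin control, although you must find the threshold yourself.

Our knowledge of this pattern comes from qualitative blots in one culture system, so back up your images. Blot sister wells for pACC, an AMPK readout, which should rise in low glucose and hold steady in galactose.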